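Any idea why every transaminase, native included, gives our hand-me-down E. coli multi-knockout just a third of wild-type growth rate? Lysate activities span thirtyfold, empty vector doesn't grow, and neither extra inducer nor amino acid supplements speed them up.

My best bet is that the host has a growth defect unrelated to the transaminase you're restoring. A plateau across thirtyfold activity, even with the native enzyme and supplements, says that you have enough enzyme and something else is limiting.

1. The strain may carry other mutations, or have a slower parent than your wild type. Repeated knockouts can accumulate secondary changes and rearrangements between scars, so confirming the deletions isn't enough. Get its history, compare it with the true parent and sequence the genome. The cleanest fix is to rebuild only the deletions you need in a fresh background, checking growth at each step. If editing is routine for you, start now.
2. The intended deletions may remove something your supplements don't replace. For example, serC is also needed for vitamin B6 synthesis, and argD contributes to diaminopimelate synthesis. Check the genotype and try pyridoxine or diaminopimelate as appropriate. A cassette can also disturb neighbouring genes, in which case excise it or supply the affected gene.
3. The plasmid or selection may be slowing everything, particularly if your wild type grows without plasmid, antibiotic or inducer. If so, use a lower-copy vector, less inducer or a different marker.

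To separate these, compare wild type with and without empty vector against the knockout with no plasmid, empty vector and the native gene. Run them in your assay medium, fully supplemented medium with vitamins, and LB, using antibiotic only for plasmid carriers. If the vector slows wild type, suspect burden. If richer medium closes the gap, add back nutrients in groups to find what's missing. If even the plasmid-free knockout stays slow in LB, go straight to rebuilding, without waiting for sequencing.

Your results still show that all the enzymes complement, but they don't rank them, because a low growth ceiling makes weak enzymes look as good as the native one. Once the native gene restores growth to near the wild-type rate, compare every candidate again. If they still cluster, turn expression down until growth starts to track activity. Work from frozen stock each time, since faster suppressors readily take over a strain this slow.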